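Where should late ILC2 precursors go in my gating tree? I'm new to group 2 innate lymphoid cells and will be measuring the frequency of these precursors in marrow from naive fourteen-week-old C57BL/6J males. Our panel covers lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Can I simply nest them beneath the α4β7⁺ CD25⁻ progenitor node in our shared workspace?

Start a separate branch. In resting adult C57BL/6J marrow, these precursors are dim for α4β7, so that node gives too low a frequency. Gate live singlets as lineage-negative CD127⁺ CD135⁻, then ST2⁻ IL18Rα⁺, then PD-1⁻ IL17RB⁺. ST2 removes ILC2s that CD25 would miss.

The size of the shortfall isn't pinned down. To measure yours, confirm that PD-1⁺ IL17RB⁻ uncommitted progenitors are α4β7-bright, then count late precursors with and without the α4β7 gate in a few mice. Unless the counts nearly match, leave it out.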